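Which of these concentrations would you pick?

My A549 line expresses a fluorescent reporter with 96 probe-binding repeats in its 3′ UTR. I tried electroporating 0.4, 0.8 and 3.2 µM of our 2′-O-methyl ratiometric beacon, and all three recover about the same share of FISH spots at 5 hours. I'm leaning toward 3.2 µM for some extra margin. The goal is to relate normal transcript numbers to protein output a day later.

Pick 0.4 µM, provided it leaves expression alone. Your detection has already leveled off, and above roughly 1.5 µM these probes can drive up the very mRNA and protein you are measuring. Colocalization won't warn you, since FISH labels the additional molecules too.

The effect varies by line and the cutoff is poorly established, so check directly. Compare beacon-loaded cells with a no-probe electroporation, using RT-qPCR for message and flow cytometry for protein, at your counting time and at 24 hours. If either rises, go lower and recheck detection.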